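Dear student,

A cell biologist naturally assumes that stopping lysosomal digestion with bafilomycin will make doomed proteins collect in lysosomes. But the drug also disturbs Golgi acidity, and long treatment probably strands some proteins there, hiding their real destination. Where two processes share machinery, blocking one can leave you looking at the failure of both. That brings me to your project.

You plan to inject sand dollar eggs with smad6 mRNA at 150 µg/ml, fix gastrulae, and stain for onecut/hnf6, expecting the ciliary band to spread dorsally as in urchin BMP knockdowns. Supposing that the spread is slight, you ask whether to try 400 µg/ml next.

Smad6 is your bafilomycin, BMP its intended target, and Nodal, which uses related Smads, the bystander. In urchins Nodal keeps band identity off the ventral side, so a more impressive expansion could exaggerate BMP's territory. Unlike the cell biologist, who should leave the drug out, you may only need the right dose.

Smad6 is BMP-selective in Paracentrotus lividus below roughly 180 µg/ml, but above roughly 220 it suppresses Nodal targets too, spreading onecut/hnf6 throughout the ectoderm. For sand dollars that is only a suspicion, so try 100, 150, 200, 250 and 400 together. Stain for dorsal msx, and for the Nodal target chordin soon after its onset. Predict a BMP knockdown pattern only where msx goes and chordin stays.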